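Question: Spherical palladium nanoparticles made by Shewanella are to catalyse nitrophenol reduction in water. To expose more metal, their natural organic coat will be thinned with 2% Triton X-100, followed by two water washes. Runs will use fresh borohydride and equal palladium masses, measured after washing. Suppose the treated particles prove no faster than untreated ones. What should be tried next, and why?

Model answer: Loss of metal during washing cannot be responsible, because doses are matched afterwards. However, the layer being thinned has two effects, covering the surface and preventing particles from joining. Interfering with it can bury area inside clusters while uncovering very little. Here Triton might leave palladium both coated and clumped, inviting the false conclusion that the coat never limited catalysis.

Bacterial selenium spheres show that this combination is possible. Their lipid-rich cap is depleted less by 2% Triton than by boiling 10% SDS, yet Triton can aggregate them more. With SDS, their diameter sometimes holds and sometimes rises as cap is lost, a discrepancy nobody has explained. Evidence across laboratories is mixed, so for palladium this is a hypothesis to test.

The next experiment should compare untreated and Triton-treated particles with portions given 10% SDS and boiled for 0, 10 or 30 minutes, all washed alike. For each, determine bound lipid, protein and carbohydrate, and independently assess aggregation by light scattering and electron microscopy. Then repeat the kinetics with whichever loses coat while staying dispersed, without assuming that SDS has left it bare.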